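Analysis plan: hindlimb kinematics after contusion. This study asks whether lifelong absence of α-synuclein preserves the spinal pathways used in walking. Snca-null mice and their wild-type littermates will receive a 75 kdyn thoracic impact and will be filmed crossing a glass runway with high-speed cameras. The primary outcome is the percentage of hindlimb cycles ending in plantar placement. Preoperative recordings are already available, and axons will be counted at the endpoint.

Each recorded step requires both surviving circuitry and enough drive to engage it. Injured knockouts may lack dopaminergic drive, stepping worse despite better axon sparing and normal activity. On days 7 and 14, we will therefore film both genotypes before and 15 minutes after randomized vehicle or the D1/D5 agonist SKF-81297 (1 mg/kg intraperitoneally). Blinded after-minus-before changes will be tested for a genotype-by-treatment interaction. Transient, knockout-specific improvement without increased movement time will suggest underdriven circuits. Because supporting evidence is limited and comes from open-field scoring, we will pilot the runway version.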